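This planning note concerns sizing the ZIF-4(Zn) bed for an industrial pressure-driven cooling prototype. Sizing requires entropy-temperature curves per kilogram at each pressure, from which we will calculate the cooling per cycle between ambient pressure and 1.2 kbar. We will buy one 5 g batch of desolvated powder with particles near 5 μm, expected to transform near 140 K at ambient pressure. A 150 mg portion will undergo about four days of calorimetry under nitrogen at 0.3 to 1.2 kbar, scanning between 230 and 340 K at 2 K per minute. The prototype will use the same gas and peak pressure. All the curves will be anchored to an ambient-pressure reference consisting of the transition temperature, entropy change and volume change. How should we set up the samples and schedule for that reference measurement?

The easy plan is to measure fresh powder once while the pressure runs proceed. That works if the reference describes the same material as the curves, so let's see how it might not.

Batch and particle size differences are covered by splitting one well-mixed lot, and 5 g leaves plenty to spare. The 230 to 340 K scans will miss a transition near 140 K, but that simply means booking cryogenic calorimetry for temperature and entropy, and diffraction for volume.

Sample history is harder to dismiss. Our portion spends four days under compressed nitrogen, potentially crossing a large volume change many times. That could crack crystals, introduce defects or partly amorphise them, altering the transition temperature or the fraction that transforms. Since the prototype uses the same gas and peak pressure, any such change would also be expected in the working bed. A fresh reference could then bias every curve, while measuring only recovered powder would leave us unable to recognise the change.

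Nitrogen can also enter the pores. Near 140 K, even atmospheric nitrogen could adsorb enough to alter the transition, so we should measure the empty framework under helium. At pressure, adsorption heat may contribute to the signal, which that reference cannot capture.

I would therefore measure the reference both before and after the pressure campaign. We split the batch under dry gas and measure all three quantities on a fresh portion first. Straight after the four days, we recover the actual 150 mg without air exposure, evacuate it at room temperature, reweigh it and repeat the measurements at identical scan rates. If they agree, we pool them. If they differ, we pair the recovered values with the late pressure scans.

I expect the transition to survive, but am unsure whether its values will hold. As precautions, we should repeat the first pressure scan at the end, cycling further if it is still drifting, and measure nitrogen uptake at working conditions before using the anchor to size the bed.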